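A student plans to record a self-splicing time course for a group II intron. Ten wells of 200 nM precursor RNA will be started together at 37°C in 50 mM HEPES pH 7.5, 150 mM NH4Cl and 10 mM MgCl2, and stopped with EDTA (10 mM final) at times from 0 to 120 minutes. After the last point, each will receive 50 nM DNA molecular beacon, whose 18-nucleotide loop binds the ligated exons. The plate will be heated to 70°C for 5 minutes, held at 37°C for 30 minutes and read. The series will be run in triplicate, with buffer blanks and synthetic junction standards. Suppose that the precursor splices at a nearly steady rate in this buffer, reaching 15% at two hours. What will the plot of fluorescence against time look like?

A beacon fluoresces when its target opens the hairpin, so signal tracks ligated exons while beacon remains in excess. Here, product reaches 30 nM against 50 nM beacon, and an 18-base-pair duplex binds tightly enough to keep the response roughly proportional.

The EDTA only just equals the magnesium, so could stopped wells keep splicing? Chelation is tight and one-to-one, leaving roughly 0.1 mM free magnesium, far below the millimolar levels the intron needs. Each well therefore preserves its time point.

Fluorescence will rise in a nearly straight line from the zero-time background, with no plateau, reaching roughly 60% of the fully opened beacon's background-subtracted signal at 120 minutes.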